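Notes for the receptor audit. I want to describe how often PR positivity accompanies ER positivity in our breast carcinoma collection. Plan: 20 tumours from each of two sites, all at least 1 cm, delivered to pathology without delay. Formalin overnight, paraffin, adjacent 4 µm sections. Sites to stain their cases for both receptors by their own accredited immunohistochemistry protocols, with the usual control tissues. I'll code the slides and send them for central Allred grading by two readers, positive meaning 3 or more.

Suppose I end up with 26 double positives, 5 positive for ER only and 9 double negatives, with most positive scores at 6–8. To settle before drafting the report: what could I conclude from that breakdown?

Let's start with what the pairing cancels. Adjacent sections share a tumour, a block and a fixation history, but ER and PR use different antibodies, and each site has its own protocol. Central reading won't remove those staining differences. A less sensitive PR assay could therefore turn a weak double positive into an ER-only case.

How much could that matter? We have accredited assays, control tissues, prompt delivery and overnight fixation, and most positives score 6–8, well clear of the cutoff. Ordinary protocol differences would mainly move the few borderline cases. Reclassifying two ER-only tumours would take us from 84% to 90%, leaving the message intact. To overturn it, we would need about ten false PR positives, which is implausible here. We can still check whether the five ER-only cases cluster at one site.

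We might also wonder about patchy PR expression, but a full section of a tumour this size samples a lot of tissue, so again we would expect an occasional miss at most.

So we can report that PR positivity accompanied ER positivity in 26 of 31 tumours, or 84%, with a 95% interval of roughly 67–93%. Overall, 78% were ER positive, 65% were PR positive, and the receptors agreed in 35 of 40. Every PR-positive tumour was ER positive, although 40 cases can't exclude a rare PR-only group. That is the familiar biological pattern, and it stands as a description of these tumours at an Allred cutoff of 3.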